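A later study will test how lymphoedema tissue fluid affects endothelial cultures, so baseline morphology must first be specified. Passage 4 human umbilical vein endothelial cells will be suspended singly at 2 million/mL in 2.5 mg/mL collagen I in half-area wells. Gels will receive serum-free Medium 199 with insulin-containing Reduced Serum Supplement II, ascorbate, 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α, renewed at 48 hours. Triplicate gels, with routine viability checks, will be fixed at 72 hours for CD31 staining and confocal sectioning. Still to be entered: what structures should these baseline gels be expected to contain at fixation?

The expected morphology depends on whether dispersed endothelial cells can survive, open lumens and join one another in this medium. Survival comes first, because umbilical vein cells embedded in collagen without serum ordinarily die in large numbers. Here, however, the insulin-containing supplement and FGF-2 provide support, passage 4 cells should remain responsive, and feeding at 48 hours limits depletion. Some apoptotic debris is likely, but the planned viability checks would reveal any extensive loss.

The absence of VEGF and phorbol ester deserves more attention, since many collagen assays depend on one or both, and omitting them might suggest that the cells will stay rounded or form only solid cords. Those assays, though, generally lack the three haematopoietic cytokines supplied here. SCF, IL-3 and SDF-1α act together on endothelial receptors and, with FGF-2, support tube formation under serum-free conditions. Integrin engagement with collagen drives vacuole formation and coalescence, while membrane-bound metalloproteinase activity clears space for the expanding lumen. The recipe therefore contains an adequate stimulus for hollow tubes.

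Geometry and timing could still limit connection. At 2 million cells per millilitre, neighbours lie roughly 80 µm apart, within reach of elongating, migrating cells, and collagen at 2.5 mg/mL is readily remodelled. Vacuoles should appear during the first day, leaving two more days for multicellular assembly. Because the cells start singly throughout the gel, structures should arise at all depths, without a parent monolayer or spheroid. The lack of pericytes affects maturation rather than initial assembly, so the tubes should be relatively wide and uneven, with little organised basement membrane.

The baseline entry should read that gels at 72 hours are expected to contain branching, partly interconnected, multicellular CD31-positive tubes with open lumens in confocal cross-section, alongside a minority of single or vacuolated cells and some debris. Confidence in lumen-bearing networks is high, although their calibre and connectivity will vary with the cell lot. The protocol can proceed as written.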